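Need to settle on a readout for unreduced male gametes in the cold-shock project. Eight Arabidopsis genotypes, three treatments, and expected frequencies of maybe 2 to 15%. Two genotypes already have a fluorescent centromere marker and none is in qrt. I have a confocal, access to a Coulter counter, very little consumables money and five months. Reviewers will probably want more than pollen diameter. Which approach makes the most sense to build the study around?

I would build the study around counting dyads, triads and tetrads in stained anther squashes. It costs almost nothing, works in all eight genotypes without qrt, and shows meiotic restitution directly. Crossing in markers would consume most of your five months.

Squash tetrad-stage buds in toluidine blue or aceto-orcein, and score about 200 meiotic products from each of five or six plants per combination, blind, with plants as replicates. Pool more at the 2% end. Estimate the unreduced fraction as (2 × dyads + triads) divided by total spores, recording unbalanced products separately. DAPI on a subset will reveal binucleate spores.

Timing is the main risk, because only buds at a sensitive meiotic stage respond. Pilot daily sampling from the end of the cold treatment, using buds for the first three days and open flowers from about days five to ten. Fix spare buds in 3:1 ethanol and acetic acid to spread the workload, after checking that they score well.

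Use the Coulter counter as a second readout to show that large grains reach maturity, with untreated controls for each genotype. Then validate on the confocal in your two marked genotypes by showing that enlarged spores have about ten centromeres instead of five. Count at the late uninucleate stage, since younger spores can be unlabelled or carry a green autofluorescent dot. This may not hold for every line, so check against wild type.

If you want to claim functional gametes, add a few crosses and check for triploid progeny, bearing in mind that triploid seed abortion will lower the apparent frequency.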